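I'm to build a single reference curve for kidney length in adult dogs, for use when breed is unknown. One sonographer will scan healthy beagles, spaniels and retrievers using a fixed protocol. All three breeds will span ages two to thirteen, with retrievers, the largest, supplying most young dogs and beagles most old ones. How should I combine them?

Differences between operators would be the first objection, but there is only one operator.

I'm more interested in the turnover of subjects across the range. If successive averages describe different mixtures, the line joining them needn't describe anyone. Fly researchers meet this when male-heavy samples, in which slow-growing wing cells cover less area, imitate stronger cell competition.

My beagles could likewise drag down the older end. I suspect I'd get spurious shrinkage with age, and then accept an old dog's small kidneys too readily.

Giving each breed one overall weight would leave this turnover intact. The GLI 2023 lung reference used constant weights, which is probably why its vital capacity climbs above even the earlier European prediction after about 78 in women and 91 in men. I'll model age with breed included, then average the breed predictions at one third each for every age. I'll also tabulate breed shares by age band and plot a simple pooled fit alongside. If composition matters, that fit should slope toward the beagle curve.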